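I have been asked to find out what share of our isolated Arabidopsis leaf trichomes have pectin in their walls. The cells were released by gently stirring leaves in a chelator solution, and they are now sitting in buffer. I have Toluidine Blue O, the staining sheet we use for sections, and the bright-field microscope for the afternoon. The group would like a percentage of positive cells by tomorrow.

I should leave these cells in the dye for at least an hour in the dark, starting with 0.01% final. Five minutes suits sections or bead-vortexed trichomes, but most stirred ones are still pale then, so I would badly undercount. Their undamaged walls probably admit dye slowly, although that is unproven. I will check aliquots at 5, 30, 60 and 120 minutes and count where the positive fraction levels off. I will suspect that the chelator removed pectin only if long staining and Ruthenium Red are both weak, and then confirm it chemically.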